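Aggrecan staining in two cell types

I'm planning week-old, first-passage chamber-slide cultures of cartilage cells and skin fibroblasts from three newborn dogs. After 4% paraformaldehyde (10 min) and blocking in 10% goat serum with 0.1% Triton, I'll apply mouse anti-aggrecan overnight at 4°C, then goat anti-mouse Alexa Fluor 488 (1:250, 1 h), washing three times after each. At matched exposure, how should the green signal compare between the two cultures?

The cartilage cultures should be clearly brighter. Aggrecan is a major product of chondrocytes, whereas skin fibroblasts make very little. Chondrocytes gradually lose this character in monolayer, but newborn cells at first passage should still produce plenty after a week.

Could the fluorescent secondary stick to the fixed cells and pass for aggrecan? To change the comparison, that binding would have to be strong enough to swamp an abundant antigen, or be much heavier in one cell type. Neither is likely here. You are blocking with 10% serum from the secondary's host species, using an ordinary dilution and washing after each antibody. Neither cell type is rich in Fc receptors, and these dog cultures contain no endogenous mouse immunoglobulin for the secondary to recognise. Any remaining stickiness should add a faint, broadly similar haze to both cultures. A routine well without primary antibody for each cell type will show that baseline.

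Expect green signal in the chondrocyte cytoplasm, often around the nucleus where Triton gives access to protein being prepared for secretion, and in the matrix surrounding the cells. Rounded or polygonal cells in dense clusters will probably be brightest, with flattened cells staining more weakly. Set the exposure so that the brightest cartilage fields do not saturate.

The straightforward expectation holds: cartilage cells from all three dogs should stain distinctly green, while the fibroblasts remain faint or near background.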